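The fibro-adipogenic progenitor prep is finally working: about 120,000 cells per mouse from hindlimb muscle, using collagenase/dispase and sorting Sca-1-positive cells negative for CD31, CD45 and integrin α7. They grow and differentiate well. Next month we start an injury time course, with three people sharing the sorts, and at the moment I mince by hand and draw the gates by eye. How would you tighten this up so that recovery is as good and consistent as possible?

I'd keep the enzymes and markers, since your yield is reasonable, and standardize the mincing, gating and allocation of samples. Allocation matters most: spread every time point across all three people, or operator differences will look like biology. Stagger the injuries so that each sort day includes several time points and an uninjured mouse.

Hand mincing is fine with a defined endpoint. Take the same muscles, weigh them, and mince for a fixed time to roughly 1 mm pieces, using a photograph as the standard. Reserve one lot of each enzyme, record concentrations in activity units, and fix your current time, agitation and volume per gram. Specify trituration too, for example ten passes through an 18 to 20 gauge needle. A gentleMACS is worth trying only if operators still differ.

For recovery, rinse the 40 micron strainer well, spin at about 500 g for 5 to 10 minutes, and keep cells cold in buffer with 2% serum and 2 mM EDTA. Sort through a 100 micron nozzle into serum-coated tubes containing medium.

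Build one gating template with titrated antibodies, a viability dye and fluorescence-minus-one controls for Sca-1 and integrin α7. Run beads to the same target intensities each day, and agree that gates move only when the controls do. Leave the scatter gate generous, because activated FAPs are larger. PDGFRα is a useful identity check, provided it survives your digest.

Pilot a day 3 injury beforehand, since abundant leukocytes and debris can expose an inadequate CD45 stain and slow the sort. If you injure only the tibialis anterior, process it alone and expect far fewer baseline cells. Add counting beads to an aliquot and report FAPs per muscle as well as per milligram, because edema changes weight and sorted yield depends on sorter efficiency.

Finally, have everyone prep matched muscles on one day, aiming for yields within about 20% and purity above 95%. If you disagree, sort one shared suspension to separate prep differences from sorting differences.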